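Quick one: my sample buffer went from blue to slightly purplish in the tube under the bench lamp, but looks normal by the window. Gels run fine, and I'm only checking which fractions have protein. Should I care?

No, carry on. Bromophenol blue transmits some red light as well as blue, so it can look purplish under a warm lamp and bluer in daylight. A real pH problem would turn it green or yellow under either light. Since it looks normal by the window and your gels run fine, there is no need to replace it.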